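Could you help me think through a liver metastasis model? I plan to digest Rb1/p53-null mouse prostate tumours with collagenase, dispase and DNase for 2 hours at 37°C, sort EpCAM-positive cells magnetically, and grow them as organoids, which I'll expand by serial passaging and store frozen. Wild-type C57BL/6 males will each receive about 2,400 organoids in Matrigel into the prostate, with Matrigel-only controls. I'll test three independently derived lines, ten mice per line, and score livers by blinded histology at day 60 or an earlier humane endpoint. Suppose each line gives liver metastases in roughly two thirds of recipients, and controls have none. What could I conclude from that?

The first thing I'd weigh is what happens to the cells between tumour and recipient. Digestion, EpCAM sorting, passaging and freezing can all select subpopulations, and cultures lacking Rb1 and p53 can drift genetically. That would matter if you wanted to claim that the original tumours metastasise at the same rate. Your experiment, though, tests the lines as you inject them, and any loss of ability in culture has evidently left plenty behind. For culture to have created the behaviour, it would have had to do so to a similar degree in three independent lines. That is possible under shared conditions, but less likely than retention of a trait that fits this aggressive genotype. Recording passage numbers and using early frozen stocks is a proportionate response.

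I'd also consider whether the injection could seed the liver directly. It would need to do so in a large share of mice to explain your result. Organoids in setting Matrigel tend to stay put, and prostatic venous blood reaches the lungs before the liver, so that seems unlikely. Abdominal spillage would mainly give surface implants, which you can distinguish from parenchymal deposits on your sections while confirming that each positive mouse has a prostate tumour.

You could therefore conclude that these Rb1/p53-null organoids provide a reproducible orthotopic model of liver metastasis in immunocompetent C57BL/6 males, and that the ability is not peculiar to one line. The clear controls show that surgery and Matrigel alone do not produce the lesions. Report about 20 of 30 recipients affected by day 60 or humane endpoint (a 95% interval of roughly 50 to 80%), along with each line's count, tumour take and collection times. Showing that loss of either gene causes the liver spread would take a separate comparison, but you don't need that to establish the model.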